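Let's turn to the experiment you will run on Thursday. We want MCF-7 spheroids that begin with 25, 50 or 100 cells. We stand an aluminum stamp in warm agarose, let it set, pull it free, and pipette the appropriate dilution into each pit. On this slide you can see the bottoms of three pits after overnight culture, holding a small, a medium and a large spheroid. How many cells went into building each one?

All you can say so far is at most about 25, 50 and 100. Think about that stamp coming out. It can tear the gel surface and leave little ledges, and a cell needs no adhesion to sit on a ledge. Perhaps one cell in ten gets caught, perhaps one in two. Those that get past still make a lovely spheroid. Could we polish the stamp, or coat it? Expect little benefit. Could we wait? Most of the stranded cells may still be up there on Sunday.

Those proportions are tentative and may differ with mold and cell type, so you will find your own.

First, keep your suspension stirred, dispense about ten test portions, and count what really comes out. Second, and this is the step I care about most, turn the focus knob. At your chosen starting time, image from the lip to the base of several wells in every casting batch. Use fluorescent cells in spare wells if counting is hard. Third, subtract all cells outside the aggregate from the number delivered. That is your starting number, and dividing it by the number delivered gives the fraction collected. Fourth, check it by counting nuclei in a few aggregates before they have divided much. Fifth, write down both seeded and starting numbers, with standard deviation, number of wells and time. Only if essentially no cells are left outside may you equate them. If you skip the measurement, say so, and claim only cells seeded.

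What if collection is poor or uneven? Let air make the pit. Load a 96-well plate with 100 µL per well of 1.5% agarose at 40 °C. Center a flat-tipped needle, bore 260 µm, 3 mm over the surface, and apply filtered 25 °C air for 30 seconds at about 10 L/min. Tune height and flow together, since too gentle a jet makes no proper hollow and too fierce a jet makes the liquid wobble. Then watch cells settle. They should arrive within minutes, and stragglers suggest a flawed surface.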